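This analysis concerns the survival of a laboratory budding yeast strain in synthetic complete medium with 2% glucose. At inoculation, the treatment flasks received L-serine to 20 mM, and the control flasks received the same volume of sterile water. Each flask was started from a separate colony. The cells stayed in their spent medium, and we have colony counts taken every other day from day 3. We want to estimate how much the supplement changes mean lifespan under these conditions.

We will estimate the total benefit as the mean lifespan with L-serine minus the mean lifespan of the controls.

This subtraction can mislead when the controls receive D-serine. At 10–30 mM, that isomer can extend yeast lifespan despite being unable to replace L-serine as a nutrient, so subtracting it hides part of the benefit. Our dose lies in that range, but our controls received only water. They are a true untreated baseline, and the ordinary comparison of two groups applies.

For each flask, we will divide every dilution-corrected count by its day 3 count. The area under that survival curve, followed until viability is negligible, gives mean lifespan from day 3. We will average these values within each group and report their difference with a 95% Welch confidence interval. Flasks will be the replicates, with repeat plates averaged beforehand.

The result will be described as the total effect of adding 20 mM L-serine to this strain in this medium, without assigning a mechanism.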